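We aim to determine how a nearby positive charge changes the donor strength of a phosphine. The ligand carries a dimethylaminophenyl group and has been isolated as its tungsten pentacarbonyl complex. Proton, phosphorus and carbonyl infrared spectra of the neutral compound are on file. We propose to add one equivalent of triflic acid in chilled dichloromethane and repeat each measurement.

**Choice of reagent.** Triflic acid will be used as proposed. Its weakly coordinating anion becomes a liability when a phosphine sits on labile silver chloride, where AgCl precipitation drives metal loss and cold HCl is the better choice. Our ligand is attached to a substitutionally inert tungsten carbonyl fragment, with no comparable route to an insoluble halide. Supplying chloride would offer no benefit, and its tighter pairing with the ammonium group could obscure the charge effect.

**Measurements.** We will dissolve the complex in CD₂Cl₂ under nitrogen, shield it from strong light, and add the acid cold. Neutral and acidified samples will be compared at matching concentration and temperature. A new N–H resonance and deshielded N-methyl protons will identify the site of protonation. The ¹⁸³W satellites in the routine phosphorus spectrum will document coordination.

**Interpretation.** We will tabulate the changes in phosphorus shift, W–P coupling and carbonyl stretching frequencies. Movement of the carbonyl bands to higher wavenumber will be read in the usual way, as reduced back-donation consistent with a weaker net donor.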